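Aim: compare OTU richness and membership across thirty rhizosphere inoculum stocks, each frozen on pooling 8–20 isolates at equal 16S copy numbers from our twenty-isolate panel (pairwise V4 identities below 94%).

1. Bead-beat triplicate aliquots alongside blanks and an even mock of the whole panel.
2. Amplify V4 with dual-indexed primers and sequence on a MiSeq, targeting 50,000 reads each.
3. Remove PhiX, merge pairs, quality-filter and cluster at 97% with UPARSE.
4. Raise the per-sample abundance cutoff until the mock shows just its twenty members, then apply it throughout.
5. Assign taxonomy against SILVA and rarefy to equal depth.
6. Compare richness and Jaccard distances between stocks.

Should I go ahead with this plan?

An even mock can set a cutoff that erases rare members, but your stocks should have none. Each isolate starts at 5–12.5% of 16S copies, against 5% in the mock, and freezing on pooling prevents competitive growth. Extraction and primer biases are represented because the mock contains the same organisms. Identities below 94% should keep the isolates separate at 97% clustering, and 50,000 reads is ample. False absences therefore seem unlikely.

False presences are less well covered. Raising the cutoff only until the last extra OTU disappears leaves it just above the mock's noise, which after UPARSE could be a handful of reads. Because the mock contains all twenty isolates, it cannot show a panel member leaking into a sample where it doesn't belong. Dual indexing reduces that leakage and blanks would expose a large problem, but the blanks play no part in setting your cutoff.

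Artifacts can also be more abundant in the simpler stocks. In an eight-member pool, each parent sequence is 2.5 times as abundant as in the mock, so a surviving chimera or error OTU could cross a threshold it narrowly missed there. Richness and Jaccard distance would count it as fully as a real member, while the mock still looked perfect.

I would go ahead with one small adjustment to step 4: place the cutoff well inside the gap between the mock's strongest artifact and its weakest true member, instead of at the bottom of that gap. Roughly a fifth of the weakest member's abundance is reasonable, provided that clears the noise. The risk is a modest inflation of richness, and I am fairly confident this margin would control it without losing real members.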